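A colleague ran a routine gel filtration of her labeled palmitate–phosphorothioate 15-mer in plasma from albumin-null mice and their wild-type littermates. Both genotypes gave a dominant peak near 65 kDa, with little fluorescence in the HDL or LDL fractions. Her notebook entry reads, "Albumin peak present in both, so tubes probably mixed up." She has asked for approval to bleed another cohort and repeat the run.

The samples may be fine, and an albumin immunoblot would settle that. The mistake is naming a peak from its size. Phosphorothioates also bind histidine-rich glycoprotein, which is scarce but binds tightly and elutes near albumin, so albumin loss need not send probe to lipoproteins.

She should divide each carrier's molar site concentration in null plasma by its Kd, including backbone binders, and sum these weights by elution window. The heaviest window should hold most of the probe. Histidine-rich glycoprotein is only a candidate until depletion and add-back confirm it.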